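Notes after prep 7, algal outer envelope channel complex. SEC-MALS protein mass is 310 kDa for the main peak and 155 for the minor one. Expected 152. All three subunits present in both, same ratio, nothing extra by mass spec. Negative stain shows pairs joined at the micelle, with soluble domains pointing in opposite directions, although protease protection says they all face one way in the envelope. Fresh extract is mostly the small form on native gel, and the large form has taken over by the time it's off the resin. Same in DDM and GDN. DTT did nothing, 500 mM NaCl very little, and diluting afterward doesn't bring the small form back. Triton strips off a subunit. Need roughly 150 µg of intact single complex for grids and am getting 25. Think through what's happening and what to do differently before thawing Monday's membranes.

The large form looks like an antiparallel dimer made after solubilization, most likely through crowding on the resin. The opposed domains don't fit the envelope topology, and neither disulfides nor electrostatics explain the contact. Since dilution doesn't reverse it, I need to prevent it. Including 200 mM arginine from solubilization through elution may help, probably by weakening nonspecific contacts, though that needs testing on this complex.

Time in detergent and lipid loss during washing are the other candidate causes. I'll thaw a small portion first and compare the usual resin load with and without arginine (pH rechecked), five times more resin, and more resin with 0.1 mg/mL lipid in the buffers. Extract held without resin for the same time goes on the same native gel. If that stays small, the resin step is responsible, and the eluates will show which fix helps. If it converts too, I need a faster, more dilute extraction.

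My default for the rest is GDN, five times more resin, 30 minutes of batch binding to spread the load, short washes and a generous elution, followed immediately by SEC. If arginine enriches the small form with all three subunits intact, I'll include it through elution and omit it for SEC. I'll test concentration on an aliquot, since that could recreate the problem.

If pairs still dominate, I'll try SMA or DIBMA extraction, or move into nanodiscs before elution, checking that all three subunits survive. I could also screen other additives for thermal stability and aggregation, then test hits from extraction onward by native gel. Reaching 150 µg means a sixfold gain, so I'll also have graphene oxide or thin carbon grids ready. At about 0.1 mg/mL, even my current 25 µg gives 250 µL to freeze.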